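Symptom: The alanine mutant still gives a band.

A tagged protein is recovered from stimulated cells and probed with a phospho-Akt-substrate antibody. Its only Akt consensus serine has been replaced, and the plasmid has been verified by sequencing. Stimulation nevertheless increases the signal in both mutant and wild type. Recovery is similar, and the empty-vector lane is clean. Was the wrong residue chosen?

Likely cause: Other phosphorylated sites are being detected. The antibody can accept PKA-type sites without the −5 arginine, so a surviving band is expected when several basic sites respond. Your chosen serine may well be one of them.

Remedy: Map sites in treated and untreated protein by mass spectrometry, noting unobserved regions. Mutate responsive sites with upstream basic residues individually and, most importantly, together. Blot each construct with and without stimulus, normalizing to recovered protein. Divide each mutant's stimulus-induced increase by the wild-type increase, and keep combining substitutions until induction is at background.

Verification: Make sure the final mutant is functional. Put sites back one at a time if you need to know which are detected, and confirm them on endogenous protein with mutant-validated, site-specific antibodies. Assign the kinase through separate inhibitor or knockout experiments with known substrates as controls.

Limits: Evidence for this behaviour is qualitative and covers few reagents. Measure the loss for each mutant, because motif quality cannot predict it.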